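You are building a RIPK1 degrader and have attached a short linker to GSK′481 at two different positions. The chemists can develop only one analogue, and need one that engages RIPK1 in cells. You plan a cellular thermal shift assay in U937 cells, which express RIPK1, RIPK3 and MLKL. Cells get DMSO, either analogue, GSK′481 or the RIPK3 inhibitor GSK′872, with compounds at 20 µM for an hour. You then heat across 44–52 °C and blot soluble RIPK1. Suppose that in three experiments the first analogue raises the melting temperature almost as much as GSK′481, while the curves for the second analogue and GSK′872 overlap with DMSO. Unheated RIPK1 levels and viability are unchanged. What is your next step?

The first analogue stabilizes RIPK1 in intact cells almost as much as its parent, across three experiments. GSK′481 shows that the 44–52 °C window can reveal binding, and human U937 cells suit this compound's preference for primate RIPK1. Unchanged unheated protein and viability argue against altered abundance or cell death as explanations. The flat GSK′872 result makes a general inhibitor effect, or stabilization through RIPK3, unlikely.

The concentration deserves more thought. Twenty micromolar is probably far above what the parent needs to fill its site. At much lower concentrations, the parent and first analogue might separate widely, while higher ones would add little except solubility problems. Similar shifts here therefore support engagement without establishing similar affinity. However, that ceiling does not reverse the comparison between analogues, because the second gives no shift even at this generous exposure.

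Could the second have been tested too high? A complete degrader can lose activity when excess compound saturates its two partners separately, but these are only ligands with linkers, and simple occupancy should level off rather than reverse. An hour might be too short for a slowly entering compound, and binding without stabilization is possible. Still, a close relative retaining the parent's binding mode should also stabilize the protein, and slow entry would be a poor starting point for a larger molecule. I cannot call the second a proven nonbinder, but explaining its failure is unlikely to change the choice.

The larger uncertainty is whether adding a ligase ligand will preserve permeability and produce a geometry that allows ubiquitination. Further thermal shifts on these precursors cannot settle that, so I would not delay synthesis for them.

My next step is to give the chemists the first analogue and have them build the degrader from that attachment position. My one check is to measure RIPK1 loss with the finished molecule over a broad concentration range starting in the low nanomolar region, since 20 µM alone could conceal degradation. I am confident that this analogue engages RIPK1 in cells and is the better choice, while successful degradation remains an open question.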